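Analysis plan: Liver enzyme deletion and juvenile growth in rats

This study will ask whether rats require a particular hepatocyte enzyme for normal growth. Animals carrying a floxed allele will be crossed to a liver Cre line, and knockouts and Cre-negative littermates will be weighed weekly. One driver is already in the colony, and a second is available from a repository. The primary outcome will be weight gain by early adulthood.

Normal growth alone will not establish dispensability. In mouse intestine, complete Lsd1 deletion with Villin-Cre JAX 021504 impairs weight gain and usually causes diarrhea, yet patchily deleted knockouts can appear healthy. Such masking is not established for rat liver, and results differ between laboratories, so we will check locally. Small cohorts with each driver will be raised concurrently with littermate controls, and their growth compared. Liver sections will be stained for the enzyme alongside Cre-negative tissue. The primary analysis will use a driver that leaves no expressing hepatocytes.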